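An uncoated support is meant to measure background losses when a light-activated coating disinfects water. However, rough plastic can remove many bacteria, probably by adhesion, which the coated surface barely does. Correcting for that loss understates the coating's killing.

Similarly, force sensors lacking one attachment serve as slack references in tissue, yet can report more apparent tension than complete sensors. The reason is unsettled. In both cases, the supposed zero is displaced towards a positive result.

**Worked case**

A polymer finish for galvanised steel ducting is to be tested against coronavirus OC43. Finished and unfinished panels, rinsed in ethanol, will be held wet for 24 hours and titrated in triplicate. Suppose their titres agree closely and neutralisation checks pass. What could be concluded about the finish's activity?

Agreement with a single reference is ambiguous, because two active materials can agree as closely as two inactive ones. Like the rough support or incomplete sensor, the zinc surface might set a false zero, and an effective finish would be discarded.

Conclude only that the finish does not outperform the panel. Stainless-steel filter can by itself lower wet OC43 recovery by about 4.5 log beyond a day's decay; galvanised steel needs its own check. Repeat with three plastic dishes matched for inoculum, cover, time and recovery. If bare panels match plastic, well above the detection limit, the negative result stands. If they fall far below, try a three-hour drying exposure, confirming that metal and plastic then agree before judging the finish.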